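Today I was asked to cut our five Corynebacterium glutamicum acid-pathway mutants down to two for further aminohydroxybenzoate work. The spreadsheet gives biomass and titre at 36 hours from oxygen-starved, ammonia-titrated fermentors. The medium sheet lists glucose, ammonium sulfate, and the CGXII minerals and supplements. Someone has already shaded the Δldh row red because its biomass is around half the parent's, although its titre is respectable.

That row stays until I have ranked everything by titre over dry weight, with raw titre alongside. Cutting on growth could lose our best fed-batch producer. I also see no urea on the sheet, and Δldh can regain roughly parental growth when it is supplied, possibly because low acid output brings in little ammonia. I cannot blame NADH recycling yet. Since this rescue has limited support, I will repeat mutant and parent in replicate, plus and minus 5 g/L filter-sterilised urea, and see whether growth returns while a product advantage survives.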